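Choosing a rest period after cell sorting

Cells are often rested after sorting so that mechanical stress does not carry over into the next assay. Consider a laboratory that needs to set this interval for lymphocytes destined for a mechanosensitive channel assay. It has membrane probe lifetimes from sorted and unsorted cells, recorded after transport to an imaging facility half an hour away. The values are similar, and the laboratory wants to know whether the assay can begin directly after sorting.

Choose the interval from aliquots fixed at timed points beside the sorter, because live cells can recover in transit. Elevated Flipper-TR lifetimes can outlast fixation when the probe is loaded beforehand.

Stain before sorting (1 µM, 40 minutes, 37 °C). At zero, two, five and ten minutes afterward, apply 4% paraformaldehyde for 15 minutes at room temperature. Select the earliest time from which lifetimes match identically fixed unsorted cells, extending the series if necessary. Support for this technique is narrow, so first confirm that lymphocytes fixed during hypoosmotic swelling read above fixed isotonic ones.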